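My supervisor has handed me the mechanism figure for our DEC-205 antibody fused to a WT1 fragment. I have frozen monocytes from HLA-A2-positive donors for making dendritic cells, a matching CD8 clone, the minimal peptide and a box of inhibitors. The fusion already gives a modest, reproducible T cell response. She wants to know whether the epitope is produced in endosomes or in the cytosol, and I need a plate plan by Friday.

Most people would start with chloroquine, check that the minimal peptide still works, and call any inhibition endosomal. I can't rely on that. At 25 µM for three hours, chloroquine can leave these cells with less surface HLA-A2 and a perfectly normal peptide response. My clone would probably be saturated by the control while remaining sensitive to every lost complex from the fusion.

So my first cells go to HLA-A2 staining. Every inhibitor gets a sister well with the same dose, timing and stimulation. I'll compute (treated signal − background) ÷ (vehicle signal − background) for each donor. The reported loss rests on little data and hasn't been proven to weaken presentation, which is why I want my own measurement.

Next I'll run a peptide dilution series, pick the point that equals the fusion response, and compare drug and vehicle at that concentration. It should be a sharper control, though I still need the stain.

I'll settle the wording now. With reduced or missing HLA-A2 values, I'll claim drug sensitivity only and explain that processing and MHC-I supply are confounded. That holds even if all donors agree, and also for bafilomycin.

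The route will rest on epoxomicin (0.25 µM), MG132 (10 µM) and cathepsin S inhibitor (5 µM), provided HLA-A2 and survival are unaffected. Each goes in 30 minutes early and stays for the three-hour pulse. If both proteasome inhibitors work, I'll confirm cytosolic processing by blocking TAP.

Then I double the layout, because her question may have different answers in resting and TLR4-stimulated cells. Half get 100 ng/ml LPS together with the fusion. Proteasome dependence can emerge that way with DC-SIGN targeting, but I must test DEC-205 afresh. I won't prestimulate overnight and risk changing receptor levels.

After washing, I'll go straight into a 45-minute CD107a/b coculture to limit recovery from reversible drugs. A second set will run overnight for interferon-γ, in case LPS enhancement only shows there.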